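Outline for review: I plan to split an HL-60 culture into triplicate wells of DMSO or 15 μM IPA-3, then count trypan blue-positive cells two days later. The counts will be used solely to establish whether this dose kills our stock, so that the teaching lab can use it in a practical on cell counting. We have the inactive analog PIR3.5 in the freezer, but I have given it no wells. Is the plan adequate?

The plan is adequate as written.

HL-60 and IPA-3 together do bring a known problem to mind. It arises when someone uses PIR3.5 to decide whether IPA-3 kills through PAK. At 20 μM for 48 hours, that analog is only mildly toxic in most leukemia lines, yet for unknown reasons it kills about 90% of HL-60 cells, where IPA-3 kills about 30%. Anyone asking about mechanism has to run both beside vehicle and, if the analog kills, avoid subtracting that death or declaring IPA-3 off-target.

Your counts, however, will only establish whether one dose kills one stock. A dead cell serves the practical equally well whether it died from PAK inhibition or from something else. The vehicle wells answer your question, and no PIR3.5 result could change the answer. You are also making no comparison between lines, so you need no estimate of relative drug exposure.

Proceed in the ordinary way:

1. Mix one healthy culture and dispense it at the density the class will use, so that the result applies to their wells.

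2. Add 15 μM IPA-3 to three wells and the same final concentration of DMSO to three others. This accounts for death from solvent and handling.

3. Incubate them together for two days.

4. Resuspend each well, stain with trypan blue, and count stained and unstained cells promptly.

5. Calculate percent dead as 100 × stained cells / total cells, and compare the treated wells with vehicle.

6. Repeat with a fresh culture to confirm that the difference is dependable enough for a class.

If death is consistently and clearly higher with IPA-3, report that this dose kills your stock and pass the conditions to the teaching lab. Leave the PIR3.5 in the freezer and run the plate.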